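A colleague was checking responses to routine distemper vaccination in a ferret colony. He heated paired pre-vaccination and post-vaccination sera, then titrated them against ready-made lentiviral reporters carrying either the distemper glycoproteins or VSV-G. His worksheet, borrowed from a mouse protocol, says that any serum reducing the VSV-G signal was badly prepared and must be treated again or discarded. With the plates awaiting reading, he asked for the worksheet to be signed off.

Properly prepared ferret serum can neutralize VSV-G particles nonspecifically. The activity requires no exposure to VSV and can persist after an hour at 56°C plus receptor-destroying enzyme. The worksheet could therefore condemn good samples, and treating them again may achieve nothing. He should establish a suitable control before failing any serum.

1. Choose candidates by species. For ferrets, start with RdPro, a modified envelope from the feline endogenous retrovirus RD114, and run VSV-G beside it. Either is reasonable for mice, while other species need both tested.
2. Pilot several pre-vaccination and post-vaccination sera with the same cells, backbone, and serum treatment as the main assay. Include every dilution, especially the most concentrated, where inhibition is likeliest.
3. Work out percent infectivity for each virus independently: 100 × (sample signal − background) / (virus-only signal − background).
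4. Adopt a control only if it holds near 100% and shows no dependence on serum dose. Take the allowable deviation from the variation among virus-only replicates.
5. Rewrite the acceptance criteria from that pilot, and revisit them whenever the source or handling of serum changes.

He can then interpret the curves. A VSV-G drop with level RdPro, and no target inhibition by pre-vaccination serum, is probably peculiar to VSV-G and leaves the distemper titer usable. A drop in both controls calls for investigating cell toxicity or general inhibition. Target inhibition before vaccination suggests residual inhibitors or existing antibodies.

If RdPro is unavailable and VSV-G is inhibited, he should normalize to virus-only wells and assess specificity with the paired early bleeds. He must not divide by the inhibited control, since losing half its signal would make target infectivity look twice as high.

This advice rests on a limited observation in influenza-exposed ferrets. The mechanism, strength, and frequency of the inhibition are not established, so his own pilot should decide. If it shows that VSV-G is flat in this colony, he can keep it.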